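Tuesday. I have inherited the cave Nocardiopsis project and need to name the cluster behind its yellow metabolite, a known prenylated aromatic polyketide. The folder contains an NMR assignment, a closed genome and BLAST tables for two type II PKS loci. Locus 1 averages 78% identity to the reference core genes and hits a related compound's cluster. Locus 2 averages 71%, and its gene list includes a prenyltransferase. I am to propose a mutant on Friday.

Most people would pick locus 1, but those scores mostly measure ancestry. The producer can lose every core comparison and lack the related hit. I will search the genome by tblastn with characterized aromatic prenyltransferases. If only locus 2 combines a convincing hit with a complete minimal PKS, my hypothesis is that it makes the whole metabolite. I need no backbone from locus 1 unless something is missing. This clue has a mixed record across labs, so I will check by deleting and complementing the locus 2 ketosynthase.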